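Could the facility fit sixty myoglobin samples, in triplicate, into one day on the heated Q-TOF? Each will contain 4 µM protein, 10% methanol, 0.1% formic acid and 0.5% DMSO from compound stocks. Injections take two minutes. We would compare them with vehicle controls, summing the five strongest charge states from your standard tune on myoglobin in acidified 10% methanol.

Yes, provided that the stored settings carry over, as your samples contain something that our tuning mix doesn't. An additive can displace peaks from preset windows if enough is present. With DMSO, roughly 5–15% can lower charge even in acid-unfolded protein, by two to three near 15%, despite its low volatility. Compaction is probably responsible, although results differ between labs.

You will be at 0.5%. Up to about 3%, charge stays much the same or rises slightly, so five central states will still catch the strongest signal. A future assay at 5% or more should have its states checked at that concentration. For this one, we'll use the standard tune and book six hours for your 180 injections, plus time for the vehicle controls.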